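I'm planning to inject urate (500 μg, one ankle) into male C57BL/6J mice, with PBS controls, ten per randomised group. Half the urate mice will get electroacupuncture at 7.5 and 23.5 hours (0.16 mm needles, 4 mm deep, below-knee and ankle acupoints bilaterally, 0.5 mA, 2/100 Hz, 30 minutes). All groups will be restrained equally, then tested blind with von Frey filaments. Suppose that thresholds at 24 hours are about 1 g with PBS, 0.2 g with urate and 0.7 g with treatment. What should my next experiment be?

Acupuncture was developed on human limbs, where a needle occupies a tiny fraction of the tissue and neighbouring points lie centimetres apart. A mouse's lower leg is only several millimetres across, and its ankle is thinner still. A 4 mm insertion could pass through the tissue behind the ankle, and 0.5 mA probably recruits nearby nerve trunks. This limits claims about particular acupoints, although regional nerve stimulation can still produce real analgesia. Injury could also slow withdrawal, but it would need to impair the limb appreciably to mimic a rise from 0.2 to 0.7 g. That is unlikely with such fine needles and is easily checked by gait.

The human procedure also assumes a calm subject, whereas restrained mice can develop stress-induced analgesia. Equal restraint covers much of this, and the restrained urate controls remain very sensitive. Any additional effect of needling is still unmeasured, but it would have to account for most of the recovery to make the current irrelevant, which is the less likely explanation.

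Timing matters more to the choice of follow-up. The second session ends at 24 hours, just as testing begins, so transient analgesia and reduced arthritis could give the same threshold.

The likeliest reading is that electroacupuncture relieves urate-induced mechanical hypersensitivity, at least acutely. The next experiment should be a sham-controlled time course comparing PBS, urate alone, urate with identical needling but no current, and urate with active treatment, plus treated PBS mice to reveal general suppression of withdrawal. Confirm needle position in a cadaver first, shortening the ankle insertion if necessary. Measure thresholds before the second session and about 0.5, 2, 6 and 24 hours afterwards, alongside gait and ankle diameter. Brief benefit over sham with unchanged swelling would justify a naloxone experiment, while lasting benefit with less swelling would justify measuring joint IL-1β and neutrophils.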